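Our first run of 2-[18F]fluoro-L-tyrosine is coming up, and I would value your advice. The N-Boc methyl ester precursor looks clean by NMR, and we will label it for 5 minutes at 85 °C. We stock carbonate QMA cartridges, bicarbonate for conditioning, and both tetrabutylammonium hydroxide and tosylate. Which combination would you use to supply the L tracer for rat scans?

Even tosylate washes base off carbonate resin, so either eluent will probably leave your Boc methyl ester almost racemic. Change the precursor to the N-trityl tert-butyl ester, which can stay essentially enantiopure even with hydroxide. Boc with a tert-butyl ester is second best. If you elute with tosylate, prepare the cartridge with 2 mL of water alone, since bicarbonate makes the eluate more basic. Evidence for this ranking is limited, so resolve a racemic standard by chiral HPLC and compare precursor and product peak areas using ee = 100 × (S − R)/(S + R).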